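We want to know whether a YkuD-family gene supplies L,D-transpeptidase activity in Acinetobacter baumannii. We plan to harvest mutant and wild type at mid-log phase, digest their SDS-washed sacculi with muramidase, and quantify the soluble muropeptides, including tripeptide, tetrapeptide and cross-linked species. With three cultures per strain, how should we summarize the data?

Best answer: Comparing stem lengths among soluble fragments can be treacherous when the pool reflects both its source and subsequent processing. Natural turnover products have that problem, since they shift toward tetrapeptide whether the wall loses its transpeptidase or the cytoplasm loses its carboxypeptidase.

Your fragments, though, are released in the tube from washed sacculi. They have never passed through import and trimming, so they report the wall itself, and the standard reading applies.

Express each species as a molar percentage within each culture, and plot all three values per strain. Calculate total cross-linking as dimers + 2 × trimers + 3 × tetramers, and show 3-3 links separately. If the mutant loses 3-3 links, tripeptide stems and glycine-exchanged stems together, read that as loss of transpeptidase activity.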